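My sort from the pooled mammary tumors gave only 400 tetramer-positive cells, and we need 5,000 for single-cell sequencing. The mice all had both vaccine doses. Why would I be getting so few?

My best bet is loss during preparation, since specific cells are scarce in mammary tumors anyway. Stain a bead-counted aliquot of fresh digest alongside spleen to separate these causes:

1. If the digest contains far more than you recover, processing is responsible. Digest for about 30 minutes with collagenase and DNase, skip Percoll, enrich with CD45 beads, and sort into serum-coated tubes.
2. If tumor staining is dim, suspect TCR downregulation. Pretreat with 50 nM dasatinib for 30 minutes at 37°C, and add PE tetramer before anti-CD8.
3. If only spleen has a clear population, infiltration is probably poor, so pool more tumors. With a self antigen, first stain a peptide-stimulated aliquot (no dasatinib) for IFN-γ, since cells that bind too little tetramer to sort may still respond. If neither tissue has a population, check the tetramer and vaccine, and harvest about seven days after boosting.

Aim for 10,000 sorted cells, as roughly half are captured. Failing that, 400 suits plate-based Smart-seq.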